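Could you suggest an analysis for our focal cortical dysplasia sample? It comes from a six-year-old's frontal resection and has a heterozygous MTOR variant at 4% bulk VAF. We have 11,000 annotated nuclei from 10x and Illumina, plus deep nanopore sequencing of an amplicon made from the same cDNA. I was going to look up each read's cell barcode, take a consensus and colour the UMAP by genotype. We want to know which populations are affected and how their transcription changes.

Make a second, strict call set in which every barcode and UMI pair must also appear under MTOR in Illumina, and colour your UMAP with that. Your barcode-only approach can greatly overcall mutants despite good consensuses, possibly because amplification creates spurious molecules.

Genotype both sets separately, weighting reads by base quality within UMIs and then combining UMIs per nucleus. With n molecules per nucleus, expect a mutant fraction near 2 × VAF × mean(1 − 0.5^n), or 4–8% here. If you get several times that, require more read and UMI support and rerun.

Let strict calls decide which populations are affected, and leave thinly covered ones open. Endothelium should be negative. Microglia are disputed between labs, so any that remain mutant deserve a DNA check, ideally in single nuclei, before you discard them.

Bring back the larger barcode-only set solely to compare expression within the affected populations. Its reference-only group will hide some mutants, and its mutant group will include false calls. Strict calls have an unknown error rate too, so look for matching effect directions and confirm important results with joint DNA and RNA profiling.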